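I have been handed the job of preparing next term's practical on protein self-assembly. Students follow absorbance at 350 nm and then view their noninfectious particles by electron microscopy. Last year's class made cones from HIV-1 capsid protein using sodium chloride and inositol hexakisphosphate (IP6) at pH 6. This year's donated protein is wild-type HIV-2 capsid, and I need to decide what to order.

An assembly curve from HIV-2 capsid protein depends on which anion is in the cuvette. With NaCl, my students would probably watch a flat line all afternoon, even at 3 M with IP6. With 1 M glutamate, they should see a rise within minutes. Potassium glutamate therefore tops my order. The sodium salt would also do, but I cannot count on acetate.

Can I keep last year's pH? No, because what gave cones then would give mostly little spheres now. I want cones and tubes, so I will adjust the stocks to pH 7.0.

Each reaction will contain 1 M glutamate, 50 mM potassium HEPES and 1 mM IP6, with 200 µM protein going in last. Students will start reading immediately against a protein-free blank and continue for an hour at 37 °C. If the rise is too quick to follow, I will try 0.7 M glutamate.

The evidence is limited and labs report differing outcomes, so I will rehearse with both salts. I will examine grids too, since aggregates also scatter light.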